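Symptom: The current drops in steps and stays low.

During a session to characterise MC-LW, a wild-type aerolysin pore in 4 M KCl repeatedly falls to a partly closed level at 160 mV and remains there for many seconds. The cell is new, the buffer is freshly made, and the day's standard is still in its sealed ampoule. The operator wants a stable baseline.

Remedy: Treat this as an ordinary pore or buffer fault. Similar blockades arise when aerolysin receives too much microcystin, which for MC-LW can be just 50 nM. However, no standard has entered this cell, so lowering the planned dose cannot fix it.

Briefly reverse the voltage to reopen a gated pore or release debris. If closures return, replace the solution with filtered buffer, check the electrodes, and insert another pore into a fresh bilayer. Proceed with the measurement once the blank holds a quiet open current.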